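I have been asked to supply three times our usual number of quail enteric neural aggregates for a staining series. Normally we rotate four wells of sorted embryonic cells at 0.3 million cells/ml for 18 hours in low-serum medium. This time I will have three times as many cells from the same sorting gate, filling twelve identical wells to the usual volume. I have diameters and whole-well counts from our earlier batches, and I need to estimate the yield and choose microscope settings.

Could the extra cells change aggregate size? They can when they make the suspension denser. Above roughly half a million per millilitre, these cells tend to form smaller aggregates, and a proportional forecast then underestimates the number.

Here, though, three times the cells go into three times the wells. Every well still holds 0.3 million cells/ml in the same volume and geometry, so the cells meet exactly the conditions they always do. Simple multiplication is right.

I will estimate the yield as twelve times our usual count per well and expect the familiar diameters. As always, I will count the cells after recovery from sorting and keep the normal speed and harvest time. Our existing objective and inclusion rules will serve, with enough fields to measure at least 50 aggregates. Any total count will come from tiling a whole sample, as before.

There is no reason to add a density pilot or a size correction. I will prepare triple the medium and book enough time to handle the additional wells.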